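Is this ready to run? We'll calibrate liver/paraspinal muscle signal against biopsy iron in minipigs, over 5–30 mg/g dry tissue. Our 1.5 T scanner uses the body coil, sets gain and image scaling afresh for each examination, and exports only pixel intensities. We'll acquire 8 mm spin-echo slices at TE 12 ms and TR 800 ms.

Whenever a plan divides by a reference, I ask whether it cancels enough variation to justify bringing in its own. Muscle can fail that test at shorter TRs, leaving iron estimates more scattered than those from liver alone.

But that requires a constant intensity scale, with little for the division to remove. Yours resets at every examination, so the same liver could give quite different raw values on successive scans. Muscle in the same image shares that multiplier, and dividing cancels it.

Go ahead as planned. Place matching 10 × 10 mm regions in vessel-free liver and muscle on one central slice, and regress ln(biopsy iron) on their ratio.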